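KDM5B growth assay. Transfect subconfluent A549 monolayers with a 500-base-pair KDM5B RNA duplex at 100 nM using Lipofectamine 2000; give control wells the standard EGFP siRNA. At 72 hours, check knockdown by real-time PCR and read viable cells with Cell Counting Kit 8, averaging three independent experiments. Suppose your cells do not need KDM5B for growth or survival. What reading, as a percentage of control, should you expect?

Cell Counting Kit 8 measures the metabolic activity of living cells, so losing a dispensable gene should give about 100% of control, provided the two RNAs are otherwise equally well tolerated. At 100 nM, an ordinary siRNA can slow growth somewhat through off-target silencing or toxicity, but the much larger concern here is length. The EGFP siRNA is about 21 base pairs long, whereas the KDM5B duplex is 500.

Mammalian cells treat long double-stranded RNA in the cytoplasm as a sign of viral infection. Duplexes longer than roughly 30 base pairs activate PKR, which halts translation, and one of this size also engages the OAS–RNase L system and the RIG-I-like receptors that induce interferon. A549 cells have these pathways, and Lipofectamine delivers the RNA straight to them. Growth arrest and apoptosis follow whatever the sequence. At equal molarity, the long duplex also amounts to about 24 times the mass of RNA, roughly 33 µg/ml, far above what is needed to provoke the response.

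The short control largely escapes this sensing, so normalising to it corrects nothing. Real-time PCR may still show reduced KDM5B message, but that cannot establish why the cells died, and widespread RNA degradation can distort the reference transcripts too. Three independent experiments will simply reproduce the artefact.

To test dependence on KDM5B, use two or three separate 21-nucleotide siRNAs at around 10 nM with a matched control, and confirm any growth defect by rescue with an siRNA-resistant construct. A 500-base-pair EGFP duplex would reveal how much of the original effect comes from length alone.

With the protocol as written, expect a reading far below 100%, plausibly well under half of control as a rough estimate, even though the cells do not need KDM5B.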